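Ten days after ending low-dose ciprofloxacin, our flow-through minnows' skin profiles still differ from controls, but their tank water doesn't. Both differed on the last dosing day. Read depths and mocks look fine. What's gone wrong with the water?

Probably nothing has gone wrong. In a flow-through system, the water and its suspended bacteria are continually replaced, so it can resemble control water within about a week of low-level dosing ending. Skin communities are resident, and lost taxa must recolonise against whatever took their place, which can take weeks. Ciprofloxacin can also linger in tissues and on surfaces after the water has cleared.

The difference on the last dosing day shows that your water sampling could detect an effect, and the good depths and mocks give no reason to rerun anything.

Before writing it up, compare the treatment effect size against same-day controls at both dates, for water and skin separately. Use tanks as the replicates, since fish sharing a tank aren't independent, and check dispersion alongside PERMANOVA. If the water R² has shrunk towards its chance level, about 1/(n−1) for two groups totalling n tanks with one profile each, that supports a fading effect. If it is still well above that but no longer significant, you may just have too few tanks to tell.

I'd report that skin differences persisted ten days after dosing, while water differences were no longer detectable, which doesn't prove complete recovery. If the fish are still available, sampling at around four and eight weeks, with inflow water alongside, would show whether the skin recovers too.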